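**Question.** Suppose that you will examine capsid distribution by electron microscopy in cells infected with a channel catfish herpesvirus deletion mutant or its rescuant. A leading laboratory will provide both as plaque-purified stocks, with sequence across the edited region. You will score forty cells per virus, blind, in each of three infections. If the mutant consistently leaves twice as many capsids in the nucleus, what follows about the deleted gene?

**Model answer.** The inference depends on two lineages being alike everywhere except one place, although only that place has been read. Propagation lets unrecorded changes settle into a stock, where they act alongside the deliberate one. Supposedly identical fission yeast strains illustrate this: one can gain a suppressor, probably by copying sequence between related genes, and make an active spore killer appear weak.

Here plaque purification, passage or a confused tube could have separated the two viruses. An additional fault in the mutant might hold capsids in the nucleus, and the deleted gene would wrongly be assigned a role in their exit. Three infections would agree because all used the same stocks. The defensible report is a twofold difference between stocks, with only the target verified.

To say more, the rescuant's kinship with the mutant has to be demonstrated. The supplier's standing does not exclude a dozen or more protein-altering differences. Obtain whole-genome sequences from the preparations used for microscopy, record each variant's frequency and coding effect, and note unresolved repeats. If the deletion alone distinguishes them, it accounts for the phenotype, possibly through an overlapping or adjacent gene. If other variants are unshared, repeat the comparison with a pair rebuilt from one clone and sequenced afresh.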